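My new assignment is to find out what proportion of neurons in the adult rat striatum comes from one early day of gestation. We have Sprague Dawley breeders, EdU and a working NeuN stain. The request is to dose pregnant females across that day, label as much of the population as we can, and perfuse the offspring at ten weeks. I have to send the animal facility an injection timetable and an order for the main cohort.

My instinct is to dose every three or four hours to catch every S phase. But I need ten-week-old rats, so the first limit is whether pups are born alive and nursed. In ICR mice at 15 mg/kg, four-hour spacing is tolerable across E10.5–E11.5 yet can eliminate nearly whole litters a day later, when four doses six hours apart allow survival. I cannot assume those doses or dates transfer to rats.

I will therefore hold the main order and pilot four injections six hours apart on our exact gestational day, agreeing the dose with the veterinarian. I will record stillbirths and abandonment through weaning. Heavy losses will mean fewer, more widely spaced injections. Lowering the dose alone might not help, because the handling could be partly responsible.

Once pups survive, I will compare newborn labeling with a single-pulse control. In adults, I will divide the number of EdU and NeuN double-positive cells by all NeuN-positive cells at several striatal levels. Any additional day gets separate dams and its own pilot.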